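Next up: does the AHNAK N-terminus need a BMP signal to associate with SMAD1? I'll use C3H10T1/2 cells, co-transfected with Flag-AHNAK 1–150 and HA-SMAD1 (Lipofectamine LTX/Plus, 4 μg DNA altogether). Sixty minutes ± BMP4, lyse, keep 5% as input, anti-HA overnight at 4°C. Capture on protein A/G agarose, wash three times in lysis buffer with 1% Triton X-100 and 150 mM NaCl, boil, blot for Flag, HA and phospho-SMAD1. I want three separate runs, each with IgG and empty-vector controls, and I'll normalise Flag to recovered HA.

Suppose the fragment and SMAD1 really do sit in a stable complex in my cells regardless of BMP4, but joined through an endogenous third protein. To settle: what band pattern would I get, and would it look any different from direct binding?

Let's start with what co-immunoprecipitation was built for: soluble complexes that survive mild detergent, with partners we can resolve on a blot. Full-length AHNAK is enormous and would be awkward, but we have a fragment of roughly 17 to 20 kDa with its tag, and SMAD1 is readily extracted. A stable complex should generally survive Triton and 150 mM salt, so our material fits.

We also rely on having enough complex to see. Could two overexpressed proteins swamp an endogenous bridge? They could, but to erase the band, the bridge would have to be very scarce or mostly split between separate two-protein complexes. We have supposed that the full complex really forms in these cells, so limited bridge more likely caps the band's intensity. Weak direct binding could give an equally modest band.

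Then we need the antibody to stay out of the readout. HA-SMAD1 runs at roughly 55 to 60 kDa, close to the heavy chain released by boiling. That could distort our HA normalisation or phospho-SMAD1 signal, but the IgG lane will reveal it and a light-chain-specific secondary avoids it. On a suitable gel, our Flag fragment runs below the 25 kDa light chain.

So we expect Flag and HA in the co-transfected inputs, and both in the anti-HA precipitates, with similar Flag-to-HA ratios with and without BMP4. Flag should be absent or at background in the IgG and empty-vector precipitates. Phospho-SMAD1 should rise with BMP4, confirming that stimulation worked. This looks just like BMP-independent direct binding, because the bridge comes down unseen by any of our antibodies. We can conclude that association needs no added BMP4, while testing directness would take a binding assay with purified fragment and purified SMAD1.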